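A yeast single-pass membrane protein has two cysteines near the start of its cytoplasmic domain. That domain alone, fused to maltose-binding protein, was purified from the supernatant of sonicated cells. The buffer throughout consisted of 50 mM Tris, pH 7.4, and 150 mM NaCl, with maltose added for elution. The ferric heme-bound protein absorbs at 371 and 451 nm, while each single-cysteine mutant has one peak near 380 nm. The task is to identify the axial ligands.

Most people would first read the ligands directly from the wild-type and mutant band shapes. Whether that works follows from how the spectra arise.

First, the Soret band comes from electronic transitions of the porphyrin, which respond to the groups bound to the iron. For ferric heme, two thiolates give a split band near 370 and 450 nm. One gives a lone band around 370–385 nm, while a thiolate opposite a nitrogen donor gives bands near 360 and 421 nm.

Second, removing one of two cysteine ligands should therefore turn a split band into a single band, provided heme stays bound and no other donor takes the vacant position.

Third, the spectrum describes the protein as purified. When a membrane-spanning fragment is extracted, detergent can remove a ligand while leaving heme attached, making the wild type resemble its mutants. Although evidence for that effect is limited, it justifies comparing Triton X-100 with a second detergent for such fragments. This domain, however, came from the soluble fraction and has never met detergent. There is no detergent effect to test, and the direct reading applies.

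Proceed by scanning all three proteins against elution buffer and comparing shapes at similar heme concentrations. The wild type's 371 and 451 nm peaks suggest two thiolates, and the collapse to one peak in each mutant implicates both cysteines.

Next, because free hemin can resemble the mutant spectra, check that heme travels with protein during gel filtration. Add imidazole to a separate aliquot of each mutant, where bands near 360 and 421 nm would support a remaining cysteine ligand. Finally, confirm thiolate ligation by electron paramagnetic resonance.

The working assignment is bis-thiolate heme in the isolated domain. These data do not establish whether both ligands come from one subunit, or how the full-length protein binds heme in a membrane.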